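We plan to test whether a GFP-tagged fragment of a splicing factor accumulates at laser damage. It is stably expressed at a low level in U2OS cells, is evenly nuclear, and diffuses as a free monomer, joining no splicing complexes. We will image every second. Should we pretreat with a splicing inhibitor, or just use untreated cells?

With a sparse reporter, I first ask whether something else has a prior claim on it, since molecules held by one partner are unavailable to another. Some fungicides look weak for that reason when an assay's added quinone occupies their site on the target enzyme. Likewise, the splicing factor SNRPA1 barely forms a stripe at low expression, probably because splicing ties it up until an inhibitor releases it.

Your fragment, though, is already free, so the drug would have none of it to release. Use untreated cells. Start imaging straight after damage, normalise the track's change in brightness to that of the whole nucleus, and compare with the usual GFP-only control.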